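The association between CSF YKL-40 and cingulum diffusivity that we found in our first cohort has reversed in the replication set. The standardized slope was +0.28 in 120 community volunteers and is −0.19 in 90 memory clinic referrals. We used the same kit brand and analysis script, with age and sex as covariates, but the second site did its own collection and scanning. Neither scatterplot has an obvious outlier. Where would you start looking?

I'd start with who was recruited. In volunteers, YKL-40 and diffusivity may rise together with early pathology. Referrals mix diagnoses, such as Alzheimer's with high YKL-40 and vascular disease or hydrocephalus with worse white matter but lower YKL-40, which can reverse the slope. Colour the scatterplot by diagnosis and amyloid status, then adjust for these and white matter hyperintensity volume. Positive slopes within groups would point to case mix.

Referrals also tend to have larger, more variable ventricles, which may dilute CSF proteins while CSF contamination raises diffusivity, pushing the slope negative. Add ventricular volume, residualized on intracranial volume, in both cohorts. Converging slopes would implicate ventricular enlargement, though that also reflects real degeneration.

Next, check the imaging, since the same script can receive different inputs. Confirm the diffusivity metric, b-values and cingulum segment, and overlay the masks on the ten most atrophic brains. Re-extract with eroded native-space masks.

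Then plot YKL-40 by plate, lot and storage time. A uniform site offset cannot flip a slope, but batches that track diagnosis can. If they do, rerun about 20 samples per site on shared plates.

The slopes differ by roughly three standard errors, so the discrepancy deserves attention, although the negative one alone is borderline (95% interval about −0.40 to +0.02). Test the cohort interaction in raw units, then repeat it using only the least impaired referrals. If nothing explains the difference, report a failure to replicate in a clinical population and seek a second community cohort. A stage-dependent effect would need longitudinal evidence.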